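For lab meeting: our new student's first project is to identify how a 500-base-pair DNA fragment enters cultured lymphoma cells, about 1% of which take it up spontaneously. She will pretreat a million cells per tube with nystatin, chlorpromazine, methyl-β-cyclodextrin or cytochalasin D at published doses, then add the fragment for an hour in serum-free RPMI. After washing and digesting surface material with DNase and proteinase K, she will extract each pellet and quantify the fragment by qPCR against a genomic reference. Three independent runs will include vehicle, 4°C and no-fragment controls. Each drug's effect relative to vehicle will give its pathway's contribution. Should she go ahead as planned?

Your signal comes from about 10,000 cells per tube. You don't give a DNA dose, but 1 µg/mL would be about 2 × 10¹² copies per mL, or 2,000 per cell-sized volume of one picolitre. If each positive cell keeps a thousand copies, which is a guess, she will have ten million to measure. Sensitivity is ample, and the digestion and 4°C control reasonably address ordinary surface carryover.

The difficulty is how little has to happen in the other 99% to match that signal. Just ten extra copies per cell would double it. So would another 1% of cells becoming leaky and retaining half the outside concentration. Chlorpromazine and methyl-β-cyclodextrin both disturb membranes, and at published doses without serum they can readily injure several percent of cells. A tube could look healthy at 95% viability and still contain five damaged cells for every natural taker.

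DNase will clear much of the fragment from cells that remain open, but it cannot reach DNA in those that reseal. Vehicle and cold controls lack the drug injury, and the genomic reference counts all the cells together. A drug could therefore block the real route while leakage hides the effect, or appear to inhibit by killing the rare cells that take up DNA. Three runs would reproduce either error.

Even clean reductions would not give you pathway shares, because cholesterol extraction also impairs clathrin-mediated uptake, and actin serves several routes.

I wouldn't have her run it as planned, since drug damage could plausibly shift the pellet signal as much as uptake itself. Switch to a fluorescently labelled fragment and flow cytometry, keeping the surface digestion, so that she measures the frequency and brightness of the rare positive cells. Include a membrane-impermeant viability dye during the uptake hour to exclude cells that leak, and titrate each drug to a dose that blocks a known cargo without increasing damage. She can then read inhibition as evidence that a route is involved.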